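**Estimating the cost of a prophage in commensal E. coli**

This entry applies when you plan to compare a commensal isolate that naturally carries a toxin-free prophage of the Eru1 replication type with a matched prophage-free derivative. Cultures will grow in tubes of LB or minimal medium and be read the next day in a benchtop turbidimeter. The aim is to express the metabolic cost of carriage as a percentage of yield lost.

**Read the tubes throughout all 24 hours.** Use triplicates of both strains in each medium, and save exponential starter and final samples. One late reading cannot distinguish limited growth from growth followed by loss. In LB, some K-12 lysogens of the O104:H4 outbreak phage, also Eru1, grow normally and then lose most of their turbidity, probably through induction. Whether commensals do so is unknown, and finding free phage does not settle it.

**Check the copy ratio whenever yield is low.** Boil 50 μL samples for 10 minutes and run qPCR for a phage gene and gapA. With ΔCt defined as phage Ct minus gapA Ct, the approximate fold rise is 2^(starter ΔCt − final ΔCt).

**If only the carrier's turbidity falls, reject its endpoint.** A thousands-fold rise points to phage lysis. With little rise, examine clumping and viability by microscopy and plating.

**If turbidity holds, calculate the loss.** Use 100 × (1 − carrier yield/control yield), and investigate metabolism where the copy ratio is steady or unrelated to the loss across media.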